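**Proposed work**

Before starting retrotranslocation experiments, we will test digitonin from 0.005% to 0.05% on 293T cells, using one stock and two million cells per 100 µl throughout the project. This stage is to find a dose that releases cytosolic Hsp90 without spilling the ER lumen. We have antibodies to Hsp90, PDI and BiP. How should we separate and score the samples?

**Colleague's comments**

Variable detergent potency is the usual concern, but your single stock and fixed cell density cover it.

Scoring by fraction can mislead when another compartment is collected too and carries the molecule being measured. Virus pelleted with cell-released vesicles, for example, adds its RNA to their apparent cargo. Similarly, transport vesicles in a 16,000×g supernatant make a trafficking substrate's signal an upper bound on its free amount.

Your question, though, is whether the ER ruptures. PDI and BiP largely stay out of that traffic, and reporting rupture is the job they do well.

Use the ordinary method. Permeabilize for 10 minutes on ice, spin at 16,000×g for 10 minutes, and blot both fractions. Choose the lowest dose that releases Hsp90 while leaving PDI and BiP in the pellet.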